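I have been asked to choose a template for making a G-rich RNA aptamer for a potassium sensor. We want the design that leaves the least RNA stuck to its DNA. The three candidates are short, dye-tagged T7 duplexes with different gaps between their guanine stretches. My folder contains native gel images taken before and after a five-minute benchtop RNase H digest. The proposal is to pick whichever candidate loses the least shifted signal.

A small loss could mean few R-loops, but it could also mean stubborn ones. The displaced DNA shares the aptamer's guanine stretches, so it may fold into a G-quadruplex. Tight loops can then make the R-loop partly resistant to a mild digest, and I might select our worst template.

I'll rank the candidates on their untreated lanes instead, adding the faster and slower R-loop bands, dividing by all DNA signal in the lane and multiplying by 100.

That requires independent evidence of what each band contains. With ITP and GMP replacing GTP, I expect both to go. With 7-deaza-GTP and GMP, only the upper one should go. I'll also slowly cool DNA from 95 °C in 100 mM KCl and 40% PEG-200 to locate quadruplex alone, which should migrate well ahead of either R-loop. I won't count anything there, or anything that ITP leaves behind, without more evidence.

Other groups don't consistently find this resistance. Before recommending a design, I'll digest each for increasing times at 25 and 37 °C and compare it with that folded marker.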